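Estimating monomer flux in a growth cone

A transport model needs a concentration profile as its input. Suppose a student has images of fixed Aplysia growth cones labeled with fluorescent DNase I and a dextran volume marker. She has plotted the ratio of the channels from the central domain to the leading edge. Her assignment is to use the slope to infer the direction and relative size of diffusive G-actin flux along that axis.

The slope is useful only if it belongs to soluble actin. DNase I also marks pointed ends and mitochondria, and mitochondria raise the ratio further by excluding dextran.

Before modeling, measure the signal that cannot be washed out. Permeabilize living sister cells for 3–5 minutes with 1% Triton X-100 in an osmotically matched stabilizing buffer containing phalloidin and taxol. Wash once, fix, and stain and image them alongside fixed-first cells. In each zone, divide mean background-subtracted DNase I intensity in extracted cells by that in fixed-first cells to obtain f. Dextran plays no part in this fraction.

Run the model with both the original ratio R and R × (1 − f). The latter is an unvalidated estimate that assumes complete monomer removal and intact remaining sites.

Although filaments crowd the periphery, the residual tends to peak among the central organelles. The plain profile therefore probably understates peripheral enrichment, and with it any inferred inward flux. Support for this pattern is limited, so the student's own f values must decide.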